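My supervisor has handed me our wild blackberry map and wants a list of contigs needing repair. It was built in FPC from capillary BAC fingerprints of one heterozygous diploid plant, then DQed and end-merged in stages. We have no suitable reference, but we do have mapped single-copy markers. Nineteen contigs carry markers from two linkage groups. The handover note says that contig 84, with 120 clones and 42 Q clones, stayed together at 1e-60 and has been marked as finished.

I need to reopen contig 84. Its Q fraction is 42/120, or 35%, well past the roughly 20% that warns of a chimera. Holding at 1e-60 shows strong band sharing, which repeats could also supply. The DQer relies on the same kind of stricter retry, so it cannot reassure me either. If the error entered during the first assembly, retracing merges won't reveal it.

That means I should calculate this fraction everywhere, setting aside tiny contigs with one Q clone. Q-rich contigs among the nineteen go first, followed by the other Q-rich contigs and remaining conflicts.

For each, I will run markers on several clones per section. My criterion is two clones or more on each of two linkage groups, though distant clusters within one group matter too. Where only one clone conflicts, I will fix its assignment or drop it and keep the contig. Real chimeras that resist rebuilding get divided where the markers switch, then retested.

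The threshold has limited support, and labs disagree about its usefulness. I will test some late merges and random low-Q contigs, expanding the search if they fail comparably often.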